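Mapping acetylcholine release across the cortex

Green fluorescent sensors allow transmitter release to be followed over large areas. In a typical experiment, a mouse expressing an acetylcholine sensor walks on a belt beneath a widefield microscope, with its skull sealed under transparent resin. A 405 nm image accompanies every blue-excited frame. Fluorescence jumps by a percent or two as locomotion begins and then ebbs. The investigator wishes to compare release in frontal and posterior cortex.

Begin by recording a matched group of mice that express ordinary GFP. They need the same skull preparation, expression pattern, optics and behavior as the sensor group, along with any drug treatment. Their traces show what the experiment reports when the fluorophore cannot detect acetylcholine.

The control is necessary because blood absorbs the light used by any green sensor. Through intact skull, locomotion can produce a rapid brightening and gradual dimming in GFP itself. Such vascular signals can reach a few percent, and they need not be equal across regions. A frontal-to-posterior gradient could therefore appear without any gradient in release. Speed is no proof of a real response, and neither is a quiet 405 nm channel, since violet light penetrates and is absorbed differently.

Settle the surgery for both groups before collecting data. Replacing dorsal skull with glass largely eliminates the fast artifact, possibly by removing overlying vessels that constrict. The slow dimming persists, so windowed animals still require controls.

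Next, apply one analysis to both groups, including any correction. Calculate ΔF/F = (F − F0)/F0, with F0 measured during rest, and average each region around onsets of comparable speed. Examine the corrected GFP traces during both the initial jump and the later ebb. Whatever remains estimates the uncorrected artifact. Reports of 405 nm failure rest on limited evidence, and a correction that flattens these traces is acceptable. One calibrated on GFP animals must be tested on others withheld from the fit.

Finally, subtract the GFP average from the sensor average in each region. Obtain intervals by resampling mice and then onsets within mice. Because brightness and background differ, treat the result as approximate and infer release only from a clear excess. Contrasts between conditions with matched movement are safer than absolute amplitudes, and central findings merit confirmation by an independent technique. Without controls, describe the fluorescence change and state that its cholinergic share is unknown.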